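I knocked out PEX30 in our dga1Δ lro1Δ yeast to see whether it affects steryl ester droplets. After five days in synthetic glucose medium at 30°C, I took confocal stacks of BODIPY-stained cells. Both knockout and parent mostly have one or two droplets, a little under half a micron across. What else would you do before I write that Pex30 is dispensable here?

What catches my eye is 30°C in a strain without triacylglycerol. With so few little droplets, even a seipin knockout would look almost normal, so your result leaves the question open.

Restart parent, pex30Δ and a matched sei1Δ at OD600 0.1 in inositol-free synthetic glucose medium, and shake at 37°C. Just 24 hours builds up steryl ester and exposes the seipin defect. Check viability, then compare size histograms against parallel 30°C cultures. Pex30 may still show nothing, but believe that only once parental droplet counts rise and sei1Δ is obviously disturbed.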